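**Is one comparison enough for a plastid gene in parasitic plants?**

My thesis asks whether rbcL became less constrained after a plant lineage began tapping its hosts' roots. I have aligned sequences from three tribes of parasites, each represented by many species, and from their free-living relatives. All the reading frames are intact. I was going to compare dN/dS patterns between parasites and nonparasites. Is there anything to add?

**Best answer:** Give each tribe its own RELAX run. Label its tips and internal branches as test, name the same free-living branches as reference every time, and leave the other tribes unlabelled. Adjust the p-values for three tests.

Lumping the parasites imposes one selection intensity, K, on them all. One tribe can generate significant intensification (K > 1) and conceal another's relaxation (K < 1), despite their common lifestyle and intact genes. Use the combined result only if the tribes' estimates point the same way. Otherwise, present them individually, treating nonsignificant ones as unresolved.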